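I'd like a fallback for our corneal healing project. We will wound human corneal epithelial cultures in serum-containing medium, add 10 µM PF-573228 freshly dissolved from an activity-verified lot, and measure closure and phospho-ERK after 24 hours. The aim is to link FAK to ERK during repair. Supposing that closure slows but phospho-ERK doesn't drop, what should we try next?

Most people would blame a spoiled stock, but yours will be fresh and verified. Consider instead that you are grading an intervention by something several steps away from it. Between target and readout, a cell has room to compensate, and sometimes to overcompensate, so successful inhibition can look like failure.

With FAK as the target and ERK as the distant readout, you could be led to raise the dose needlessly and invite off-target effects.

In intestinal Caco-2 cells, this compound can reduce FAK phosphorylation and migration while driving phospho-ERK up, within an hour and still a day later. Nobody has established why, and experience in other labs is mixed, so your corneal cells need their own test.

Keep the dose, and repeat with one-hour and 24-hour lysates, each paired with vehicle. Probe FAK-pY397, phospho-ERK and their totals. Lower pY397 would show that the drug is acting. If ERK exceeds control, try several doses and an unrelated FAK inhibitor; a rise that persists would support an on-target effect.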